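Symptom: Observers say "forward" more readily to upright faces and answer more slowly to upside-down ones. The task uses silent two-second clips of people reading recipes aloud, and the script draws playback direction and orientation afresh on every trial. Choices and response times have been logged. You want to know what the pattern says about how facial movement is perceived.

Crediting both differences to face processing could mistake a product of the trial order for a finding. When orientations are mixed, observers may let upright stand for "forward", and switching may especially slow inverted trials, although neither mechanism is proven. Rerun with upright and inverted faces in separate blocks, giving half the observers each order and randomizing direction within blocks. Expect the bias and speed differences to shrink, perhaps beyond detection, while the upright advantage in sensitivity remains. Until then, report sensitivity and flag the other two differences as possibly caused by the design.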